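Wash an inhibitor off cells, watch cholesterol ester production soar, and you might announce that the enzyme, ACAT, has fully recovered. You would be too quick. Cholesterol piled up beside the enzyme during the block, and that backlog inflates the rate. To see recovery properly, you extract the enzyme and supply a fixed excess of cholesterol.

What carries over to other fields is that a signal has several requirements, and your treatment may change one that you assumed was constant.

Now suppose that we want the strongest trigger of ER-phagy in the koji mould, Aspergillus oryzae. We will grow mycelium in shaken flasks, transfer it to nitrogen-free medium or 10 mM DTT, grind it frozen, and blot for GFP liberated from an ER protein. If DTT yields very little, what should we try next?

Once again we are inferring one quantity from a product that depends on two, so a shift in either looks the same. Ester formation needs enzyme and cholesterol. Free GFP needs delivery and vacuolar digestion. This time the error would run downward, because DTT can inhibit vacuolar proteolysis in budding yeast. In our mould that is only a suspicion, but we could end up discarding the better trigger.

We can't recreate delivery in a simple extract, so we should look at it. Image hyphae with a vacuole marker at matched times, including untreated controls, since GFP shines whether cut or uncut. Vacuolar pH affects brightness, so check delivery by electron microscopy too. Counting loaded autophagosomes works in fusion-defective fission yeast, but would miss direct uptake like that in budding yeast. If DTT delivers more ER while freeing less GFP, suspect blocked digestion, and rank by delivery.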